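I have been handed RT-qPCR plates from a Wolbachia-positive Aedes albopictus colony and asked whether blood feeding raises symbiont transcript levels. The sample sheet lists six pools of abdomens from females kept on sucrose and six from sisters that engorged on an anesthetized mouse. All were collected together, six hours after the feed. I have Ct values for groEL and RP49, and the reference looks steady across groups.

I would be wrong to label this a processed-meal result and send it back for another group. That is warranted when an artificial meal contains heat-inactivated serum, which can hide a Wolbachia response. These females drank from a living mouse, so nothing was heat-treated. I will subtract RP49 Ct from groEL Ct for each pool, calculate 2^−ΔCt, and compare the two groups on the log scale with a confidence interval. I can report that as the effect of blood feeding on transcript abundance at six hours.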